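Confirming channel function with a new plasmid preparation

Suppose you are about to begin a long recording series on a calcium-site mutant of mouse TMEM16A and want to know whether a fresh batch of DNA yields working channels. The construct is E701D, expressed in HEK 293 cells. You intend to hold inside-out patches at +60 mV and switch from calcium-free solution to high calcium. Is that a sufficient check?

Yes, it is. A calcium control misleads when a mutation impairs activation so severely that functional channels stay closed at the highest concentration applied. D734R behaves this way in 10 mM calcium, and applying 10 mM CdCl₂ without chelators reveals its channels.

E701D is a mild substitution that still opens in micromolar calcium. Calcium remains far more potent than cadmium on this mutant, so changing ions would only give you a weaker activator.

Record a baseline in calcium-free solution, apply your usual high-calcium solution to the cytoplasmic face, and wash it off. Look for a current that rises with calcium, returns to baseline afterward and is missing from untransfected patches.

If a patch fails to respond, look for ordinary faults. Make sure that the cell was transfected, that the patch has not closed into a vesicle and that the solution reaches the pipette tip. If failures persist while wildtype responds, sequence the plasmid. Once calcium gives reproducible, reversible currents, accept the batch and begin the series.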